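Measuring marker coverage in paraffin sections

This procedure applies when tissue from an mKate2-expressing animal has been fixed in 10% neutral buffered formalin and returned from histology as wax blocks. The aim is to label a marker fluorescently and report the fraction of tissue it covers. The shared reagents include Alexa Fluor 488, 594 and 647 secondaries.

1. Reserve the Texas Red channel for mKate2 until controls clear it. The protein can fluoresce after embedding and dewaxing without antibodies or retrieval, so expressing cells would be scored as Alexa Fluor 594 staining.
2. Dewax, rehydrate and mount one section with just DAPI, then photograph each intended channel. Retention has not been quantified and may vary with tissue and processing.
3. Photograph reporter-negative tissue with matching processing, treatment, exposure and display. This distinguishes reporter-filled cells from autofluorescence.
4. Choose the 647 secondary with excitation near 640 nm, or 488 if green background allows. Separating the channels is what prevents inflated coverage.
5. Set the threshold from both controls, requiring almost no positive area from the reporter alone. This catches bleed-through.
6. Test the stain on reporter-negative tissue, where its specificity can be judged without interference.
7. Replace slides already labeled with 594 if the reporter is visible. Thresholds cannot tell equally bright sources apart, and masks may remove nearby marker.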